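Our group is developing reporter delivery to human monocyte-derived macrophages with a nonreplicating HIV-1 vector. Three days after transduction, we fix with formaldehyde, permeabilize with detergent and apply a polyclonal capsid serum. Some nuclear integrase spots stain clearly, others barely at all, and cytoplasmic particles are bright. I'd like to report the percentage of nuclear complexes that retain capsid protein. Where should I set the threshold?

The mixture of bright and faint nuclear spots is what catches my eye. Macrophages can show some nuclear capsid while more remains hidden under CPSF6, even from polyclonal serum. Cytoplasmic particles need no unmasking, so their brightness offers no reassurance.

Before choosing a threshold, expose live cells to 15 µM PF74 or DMSO for 1 hour. Fix with formaldehyde, wash, and stain each group with and without 10 minutes of ice-cold methanol. Macrophages need this pilot of their own: HeLa-derived cells respond to either treatment, whereas SupT1 and primary CD4+ T cells require the pair.

Verify that integrase fluorescence survives, CPSF6 leaves the spots, and PF74 leaves extranuclear capsid intensity unchanged. Compare nuclear spot numbers with DMSO too, as labs disagree about losses in cell lines. Take the condition that best reveals capsid, with the shortest pulse that does so.

Then select spots by integrase and score them against nuclear background. Keep separate wells without PF74 for localization, integrity and DNA exposure, since it can drive complexes from speckles and open capsids.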